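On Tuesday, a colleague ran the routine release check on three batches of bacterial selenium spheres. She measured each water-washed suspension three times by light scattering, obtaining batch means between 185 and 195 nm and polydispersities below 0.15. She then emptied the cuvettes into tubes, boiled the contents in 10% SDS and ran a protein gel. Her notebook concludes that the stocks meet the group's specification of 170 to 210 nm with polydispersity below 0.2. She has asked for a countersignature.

The conclusion is sound, and the order of her steps is the reason.

Size readings need more interpretation when they follow detergent treatment. Boiling 10% SDS removes most cap protein, and diameter may either stay similar or increase, a disagreement that has no known cause. Substituting 2% Triton X-100 is no safeguard, since it leaves more of the lipid-rich cap but can produce heavier aggregation. Experience is mixed across laboratories, so treated particles should be checked directly, with composition and clumping measured independently.

Here, every reading was finished before SDS was added, and only the cuvette contents were boiled. The numbers therefore describe the untreated stocks that will be released.

The ordinary review is enough. Verify that the instrument settings specify water and the correct temperature, that repeat readings agree, and that the traces show no dust spikes. Then compare each batch with the limits. All three means lie within 170 to 210 nm, and all polydispersities are under 0.2. Provided the raw records are in order, countersign the entry and release the batches.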